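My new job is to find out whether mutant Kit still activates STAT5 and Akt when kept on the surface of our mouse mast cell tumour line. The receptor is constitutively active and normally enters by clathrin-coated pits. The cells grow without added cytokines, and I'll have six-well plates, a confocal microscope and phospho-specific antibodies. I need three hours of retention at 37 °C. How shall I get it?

Most people would first worry about cytokine supplements driving STAT5, but our medium has none.

What bothers me is "normally". Knowing the usual path tells me little about what happens once it's shut, since a spare one may pick up the work. Worms offer an example: switch off just one neuron type involved in odour learning and they can learn anyway, probably thanks to other neurons.

If I shut the coated pits, the spare path is probably through lipid rafts. I couldn't have deduced the next part, but Kit taking that path seems to be broken down faster, with visible loss by three hours. I might report that surface Kit activates Akt poorly when there was just less Kit.

So I won't rely on a clathrin block alone. At time zero I'll add 50 µM Pitstop 2 with 1 µg/mL filipin, freshly made and shielded from light, to close both routes for the whole incubation. Since other groups' findings conflict, vehicle and each drug alone will tell me whether our line behaves this way. I'll stain one set for surface Kit and blot another, dividing the mature 160 kDa signal by p85. If the combination fails to preserve it, I'll titrate filipin while watching membrane integrity. I'll read the phosphorylation blots only once Kit is both at the surface and undepleted.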